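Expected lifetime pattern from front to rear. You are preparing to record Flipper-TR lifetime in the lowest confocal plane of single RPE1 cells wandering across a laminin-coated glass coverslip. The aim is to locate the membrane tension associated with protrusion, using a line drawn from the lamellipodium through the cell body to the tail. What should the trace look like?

The bottom slice records membrane against the glass and, at the outline, probably also higher-lifetime membrane curving upward. Expect a 1–2 µm peak at both ends, including the retracting tail, so the front peak alone does not demonstrate protrusive tension. Behind a protruding edge, also expect a roughly linear decline over about 10 µm. Omit the outer 2 µm and compare front and rear slopes. Repeat in cells still spread after 30 min in 1 µM latrunculin A, and count a long slope that disappears as the actin-dependent signal.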